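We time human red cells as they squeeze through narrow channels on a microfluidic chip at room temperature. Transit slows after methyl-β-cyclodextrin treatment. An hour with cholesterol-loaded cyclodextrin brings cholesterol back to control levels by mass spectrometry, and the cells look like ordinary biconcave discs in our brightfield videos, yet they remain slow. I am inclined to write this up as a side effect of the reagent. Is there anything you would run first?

Your evidence for recovery comes from an extract and a cell outline, and neither shows how cholesterol is arranged. Reloaded cells can hold a normal amount and look biconcave while lacking the cholesterol-enriched domains of the curved rim. Changing from filters to a chip leaves that gap open.

1. Prepare control, depleted and reloaded cells from each fresh donation, avoiding cold storage, which erases domains. Define acceptable variation from control replicates in advance, as no established cutoff exists.
2. Repeat the lipid measurement on washed cells, watching for overloading.
3. Dilute the cholesterol-binding probe mCherry-D4 in medium containing 1 mg/mL albumin, and clear it for 10 minutes at 20,000 g. Avoid filipin, which deforms cells.
4. Stain live suspensions at 0.55 µM for 25 minutes at 20 °C and rinse gently.
5. Settle cells on poly-L-lysine glass for four minutes, exchange the medium, let them spread for four more, and take confocal images at once. Hold temperature and timing constant.
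6. Identify central domains in a separate attached sample using 0.75 µM BODIPY-sphingomyelin for 15 minutes.
7. Make the deciding measurement by counting D4 spots per face and computing rim / (rim + centre). Overall signal cannot substitute, since binding occurs without domains. Verify locations in uncoated chambers, where cells stay unspread.

Require content, spot numbers and rim fraction to match controls before calling the cells repleted. If only content and central domains return, say so, because slow transit then cannot establish a side effect. With normal volume, shape and haemolysis, those cells let you compare different organization at equal content.

Support for this is limited to one reloading regimen and room-temperature work with 1.2 µm filters, so run your chip alongside the imaging. Another regimen might restore the rim. Probe effects on position have not been excluded, and missing domains would not by themselves prove the cause of slowing.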